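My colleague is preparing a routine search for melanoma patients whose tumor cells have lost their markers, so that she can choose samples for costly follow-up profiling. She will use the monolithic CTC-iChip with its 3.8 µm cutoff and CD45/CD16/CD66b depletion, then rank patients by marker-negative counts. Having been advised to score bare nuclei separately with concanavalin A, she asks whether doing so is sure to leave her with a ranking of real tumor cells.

No. It deals with the largest source of false candidates, but it does not establish that the remainder are tumor cells.

She should still adopt it. In melanoma blood on this chip, bare nuclei account for roughly half of the nucleated background. They carry DNA and lack lineage markers, so an uncorrected ranking would largely reflect how many each sample contains.

She should stain the concentrated product, image it directly and gate on DRAQ5-positive, tumor-marker-negative events. The first class to set aside is concanavalin A-positive and negative for CD45/CD16, glycophorin A and CD41. Next come leukocytes by CD45/CD16, erythroblasts by glycophorin A, and megakaryocytes by continuous CD41 with matching morphology, each lacking the other three stains. These classes explain over 90% of the background, which leaves some ordinary background among the unassigned events.

My recommendation is to rank patients by unassigned events with visible cytoplasm per mL of blood, call those events candidates, and use the profiling of the top samples to determine tumor origin.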